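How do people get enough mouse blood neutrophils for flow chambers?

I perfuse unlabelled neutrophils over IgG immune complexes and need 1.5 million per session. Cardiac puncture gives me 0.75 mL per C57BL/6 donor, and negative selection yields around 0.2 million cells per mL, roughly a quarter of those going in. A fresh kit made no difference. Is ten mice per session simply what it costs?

Try depleting the donors' platelets before you bleed them. Mouse neutrophils frequently bind platelets, and the resulting aggregates probably leave with the unwanted fraction. Washing cannot fix this, because gentle spins remove only unbound platelets. Depletion may double or triple yield, with no reported downstream penalty, but support is limited and your kit and anticoagulant may matter. Treat these conditions as a pilot.

1. Obtain ethics approval, then give about 2 µg/g of anti-GPIbα intravenously, several hours to a day before collection. Give controls an isotype antibody. Watch any human FcγRIIA transgenics closely, since some antiplatelet antibodies cause shock or thrombosis in them.
2. Verify with a separate marker, such as CD41, that platelets are down by over 90%. The mice will bleed easily, so be gentle.
3. Collect terminally into anticoagulant, note the volume, and count neutrophils in an aliquot before selection.
4. Divide the purified count by blood volume for yield, and by the starting count for recovery. Recovery tells you whether you really lost fewer cells or merely began with more.
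5. Check CD41 on Ly6G-positive cells before and after the kit. Compare purity, viability, CD62L, CD11b and adhesion to your coating between groups. Switch if recovery improves without activation.
6. Calculate donors as cells needed ÷ (measured yield × volume per mouse), rounding up. If your yield doubled, you would need five.

Don't deplete if aggregates prove scarce, if you want native platelet-neutrophil complexes, or if those mice must also provide platelets.

On your coating, healthy platelet-free mouse neutrophils may stick poorly at around 2 dyn/cm². Before faulting the prep, try lower shear and a channel pre-perfused with platelets from undepleted mice. Those platelets must express transgenic human FcγRIIA, as ordinary mouse platelets have no Fcγ receptors. Other coatings may behave differently.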